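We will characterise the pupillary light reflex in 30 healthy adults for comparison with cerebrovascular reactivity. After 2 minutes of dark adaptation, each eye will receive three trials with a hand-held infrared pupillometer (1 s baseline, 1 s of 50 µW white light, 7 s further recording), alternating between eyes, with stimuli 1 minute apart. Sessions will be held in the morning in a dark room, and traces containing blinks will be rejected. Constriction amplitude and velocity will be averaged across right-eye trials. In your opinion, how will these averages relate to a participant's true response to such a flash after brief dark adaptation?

If I imagine these averages turning out wrong despite clean, blink-free traces, I would look for something carried from one trial to the next, since each trace could look normal on its own.

My first candidate is incomplete recovery. The reflex is consensual, so alternating eyes rests each retina for two minutes, but both pupils constrict every minute. A pupil that started smaller would generally constrict by fewer millimetres. To shift the average by around 10%, I roughly estimate that later baselines would need to be down by half a millimetre to a millimetre. Yet most redilation after a one-second white flash takes several seconds, and the tail is usually gone within a few tens of seconds. Prolonged melanopsin-driven constriction is mainly a feature of intense, blue-rich stimulation. The pupil may still be recovering when the recording ends, but it then has about 50 seconds more, so I expect very little carryover.

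I also wonder about changing retinal sensitivity. If the right eye goes first, its flashes arrive about two, four and six minutes into darkness, while adaptation is still progressing. That would matter for a flash near threshold. This one is far above threshold, where constriction grows only slowly with effective brightness, and it is too brief to bleach much pigment. Any drift should be small beside the differences between people.

I therefore expect the right-eye averages to be good estimates of each participant's true constriction amplitude and velocity for this flash after brief dark adaptation, with ordinary trial-to-trial scatter and no important systematic bias. The baseline diameters already being recorded will show how complete recovery was, and I would run the protocol as planned.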